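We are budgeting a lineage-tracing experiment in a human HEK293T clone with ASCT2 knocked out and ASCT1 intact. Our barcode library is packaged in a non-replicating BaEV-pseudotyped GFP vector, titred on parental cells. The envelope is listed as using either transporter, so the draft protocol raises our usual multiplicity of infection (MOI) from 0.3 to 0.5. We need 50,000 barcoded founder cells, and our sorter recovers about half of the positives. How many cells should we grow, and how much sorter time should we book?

A titre mostly counts entry through the titring cells' best receptor, here ASCT2. Human ASCT1 supports strong fusion but admits BaEV vectors roughly a thousandfold less efficiently, or worse.

With relative efficiency r, successful entries average r × MOI per cell. Poisson statistics then give the positive fraction f = 1 − exp(−r × MOI). If r is 0.001, your founders require sorting 50,000/(0.0005 × 0.5), or 200 million cells.

Before booking, measure background-subtracted f on this clone and calculate r = −ln(1 − f)/MOI, or repackage with VSV-G.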